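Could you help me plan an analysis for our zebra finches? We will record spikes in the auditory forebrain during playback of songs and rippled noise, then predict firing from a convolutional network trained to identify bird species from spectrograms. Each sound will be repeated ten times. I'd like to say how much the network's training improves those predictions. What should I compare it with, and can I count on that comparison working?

Compare it with the same architecture freshly built at its default initialization, under several seeds. Import no learned weights, biases or normalization statistics, and leave the fixed preprocessing unchanged. Fit the same cross-validated, time-lagged ridge regression to every network, then subtract the mean fresh score from the trained score, separately for songs and noise. Also report a linear fit to a cochleagram or log-scaled mel spectrogram covering the birds' hearing range.

The tempting alternative is to shuffle the trained weights. In a cochleagram-input ResNet50 predicting squirrel monkey multi-unit activity, that predicts worse than fresh initialization, particularly for vocalizations, and makes training look too useful.

Is the fresh control sure to change your answer? No. It does exclude everything the network learned, but the shuffling penalty isn't established in finches or other architectures. You can check by scoring both controls at each layer on each sound set. A gap beyond seed variation shows that the choice matters, though it won't tell you why.

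For your main estimate, use trained minus freshly initialized.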